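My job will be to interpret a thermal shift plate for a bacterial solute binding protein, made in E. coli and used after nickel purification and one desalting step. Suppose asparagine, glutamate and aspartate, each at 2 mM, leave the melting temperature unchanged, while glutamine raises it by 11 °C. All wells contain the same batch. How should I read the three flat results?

I would worry about a wholly flat plate, because an ordinarily purified binding protein can hide tight binding until it has been exhaustively dialysed, possibly through retained ligand or a contaminant. But this batch moves 11 °C with glutamine, so it plainly can respond. The three flat results suggest selectivity, and I have no reason to add dialysis. Shift size tells me little about affinity. I will read the protein as probably selective for glutamine and check all four compounds by isothermal titration calorimetry, using the batch as it is.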